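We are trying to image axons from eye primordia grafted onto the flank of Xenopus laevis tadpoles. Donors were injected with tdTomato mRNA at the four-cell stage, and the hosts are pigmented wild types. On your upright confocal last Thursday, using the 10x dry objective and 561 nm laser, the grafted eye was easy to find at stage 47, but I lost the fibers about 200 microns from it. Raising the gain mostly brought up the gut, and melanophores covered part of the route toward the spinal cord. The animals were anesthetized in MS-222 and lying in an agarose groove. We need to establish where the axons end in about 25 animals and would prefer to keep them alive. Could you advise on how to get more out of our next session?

Your likeliest problem is fading label, since injected mRNA and its protein are diluted by stage 47. Try imaging around stages 42 to 45, and use transgenic donors for future grafts.

For your current animals, withhold food for a day to reduce gut fluorescence. Use a 20x water-dipping objective, collect around 570 to 620 nm, and open the pinhole to 2 Airy units. Take tiled stacks outward from the graft, averaging rather than raising gain. Gradual fading suggests weak label, while abrupt loss at a melanophore suggests masking. Albino hosts would solve the latter next time.

Try three animals first. If the endings remain unclear, finish any live testing, then fix, bleach, stain with an anti-RFP antibody that recognizes tdTomato, and clear. Check on one that staining survives bleaching.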